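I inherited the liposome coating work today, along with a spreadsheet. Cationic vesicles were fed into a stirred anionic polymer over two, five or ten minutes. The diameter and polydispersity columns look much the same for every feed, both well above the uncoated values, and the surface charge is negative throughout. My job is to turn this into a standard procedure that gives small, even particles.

Matching columns like these can arise when every batch aggregates to the same degree. Even a two-minute feed leaves time for the first vesicles to turn negative while positive ones keep arriving, and the two probably stick together. The clusters would still read negative, so the charge column cannot reassure me.

What I am missing is an addition lasting seconds. I will remeasure the bare stock, then put 1 mL into excess polymer stirred at 1000 rpm in three ways, each replicated: over two minutes, over four seconds (250 µL/s), and in one quick push. Whichever repeatedly gives the lowest size and polydispersity goes into the procedure, after an electron microscopy check. Only if the push is no better will I write that timing is unimportant. The mechanism is inferred and the best speed unknown, so I cannot promise a gain.

Should clusters persist, I will move the polymer concentration down as well as up, changing nothing else. Too little causes clumping, but extra can enlarge particles too.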